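In a resting smooth muscle cell, calcium-activated BK potassium channels are shut nearly all the time. A hormone that inhibits them appears to do nothing, especially as it also raises calcium. Hold calcium high beforehand, and there is activity for the hormone to suppress. In general, an effect can be measured only once the system is in a state that permits it.

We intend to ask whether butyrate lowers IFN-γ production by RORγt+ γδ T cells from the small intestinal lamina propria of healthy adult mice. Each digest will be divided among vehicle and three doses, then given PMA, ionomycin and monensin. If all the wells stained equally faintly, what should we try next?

A verdict of no effect would rest on one minimal condition. If that condition never engages the process, nothing acting on the process can show its influence.

- The shut channels match unprimed T cells, which make almost no IFN-γ.
- The hormone matches butyrate, which could be dismissed without a fair test.
- Raising calcium matches priming the cells, so that there is a response to reduce.

The remedy does not carry over literally, because ionomycin is already raising calcium here. These cells need a cytokine, and the better choice is unexpectedly IL-23, probably because they retain the receptor typical of IL-17 producers. IL-12 yields fewer IFN-γ+ cells, mostly because it is poorer at eliciting those that make both cytokines.

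Repeat with 3 hours of IL-23 at 40 ng/mL, without a transport inhibitor. Follow by adding PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin for 3.5 hours. Confirm clear IFN-γ+IL-17A+ cells in the vehicle well before judging butyrate.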